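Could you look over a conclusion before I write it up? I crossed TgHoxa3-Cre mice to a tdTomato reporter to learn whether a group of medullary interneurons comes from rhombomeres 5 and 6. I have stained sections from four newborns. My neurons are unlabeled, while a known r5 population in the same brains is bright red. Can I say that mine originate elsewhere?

Most people would trust that bright control and say yes. However, TgHoxa3-Cre misses caudal r6, which no r5 control can reveal. Cross MafB-Cre, which covers both segments fully, and Egr2-Cre (r3/r5) separately to your reporter. Around E11.5, verify each line's caudal reach against the Egr2-Cre r5 stripe, then score your neurons. Labeling with all three drivers indicates r5, with all except Egr2-Cre indicates rostral r6, and with MafB-Cre alone suggests caudal r6. Claim another origin only if verified MafB-Cre also leaves them unlabeled. Until then, call caudal r6 untested.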